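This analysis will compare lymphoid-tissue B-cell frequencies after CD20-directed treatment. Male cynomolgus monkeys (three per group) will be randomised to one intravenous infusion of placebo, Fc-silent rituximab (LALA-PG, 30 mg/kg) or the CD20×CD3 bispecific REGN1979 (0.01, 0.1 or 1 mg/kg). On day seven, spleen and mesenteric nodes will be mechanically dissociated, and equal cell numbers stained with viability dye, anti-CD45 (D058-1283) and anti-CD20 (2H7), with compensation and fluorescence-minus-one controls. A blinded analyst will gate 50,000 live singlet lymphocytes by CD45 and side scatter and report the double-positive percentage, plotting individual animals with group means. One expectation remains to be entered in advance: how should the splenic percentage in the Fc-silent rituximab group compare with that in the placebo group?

The LALA-PG substitutions largely abolish Fc receptor and complement engagement, so this rituximab should leave most splenic B cells alive. Direct CD20 signalling is unlikely to remove many. Dissociation loses some cells, but should affect the placebo and rituximab groups similarly.

The larger difficulty is detection. Rituximab and 2H7 bind overlapping epitopes on the large extracellular loop of CD20, and silencing the Fc leaves that binding intact. Masking would need high occupancy to push these normally bright cells out of the gate, but that is likely here. A 30 mg/kg dose should leave roughly 100 µg/mL or more in plasma on day seven, far above the binding constant, and the spleen is readily accessible to antibody. Much of the bivalently bound drug will survive washing. Neither compensation nor fluorescence-minus-one controls would reveal this.

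The expectation to enter is that the measured CD45-positive, CD20-positive percentage will be far below placebo, possibly near zero, even though true B-cell frequency is largely preserved. That fall should not be read as depletion. Counting B cells in all groups requires an independent marker, such as a macaque-reactive anti-CD19 or intracellular CD79a.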